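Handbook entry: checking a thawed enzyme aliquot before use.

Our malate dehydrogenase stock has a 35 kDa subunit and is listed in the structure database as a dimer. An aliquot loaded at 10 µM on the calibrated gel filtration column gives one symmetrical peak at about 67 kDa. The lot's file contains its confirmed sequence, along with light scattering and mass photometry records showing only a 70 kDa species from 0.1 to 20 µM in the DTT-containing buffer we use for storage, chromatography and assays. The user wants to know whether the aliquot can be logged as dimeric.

Read the column in the usual way and log the aliquot as a dimer.

Dividing a column mass by the subunit mass goes wrong when it is the only evidence for an assembly. Elution follows hydrodynamic size, dilution can separate subunits, and a database structure may come from a strain whose sequence differs by a decisive cysteine. Here, the mass of this very lot has been measured independently of shape, in the same buffer and across the relevant concentrations. The column only has to show that thawing has left it unchanged.

1. Match the tube's lot number to the file. The earlier measurements apply because this is the same material with the same sequence.

2. Record the running buffer and its preparation date, as for any run. DTT oxidises on standing, so the usual fresh buffer keeps the redox conditions the same as those on file.

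3. Inspect the trace for material in the void volume, shoulders or late peaks. These would suggest aggregation or breakdown during storage. One symmetrical peak passes this check.

4. Divide the apparent mass by the subunit mass. Here, 67/35 is about 1.9, which rounds to two. The small gap between 67 and 70 kDa is well within ordinary calibration error and needs no explanation.

5. Check the loading concentration against the range on file. A 10 µM load remains inside that range even after tenfold dilution on the column, so there is no reason to expect dissociation.

6. Write "dimer, apparent mass 67 kDa, consistent with lot records", add the concentration and buffer, and release the aliquot. No further mass measurement is needed, because it would answer a question already settled for this material.

This entry covers the characterised lot under its recorded conditions. A new sequence variant or a different redox buffer needs its own characterisation.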